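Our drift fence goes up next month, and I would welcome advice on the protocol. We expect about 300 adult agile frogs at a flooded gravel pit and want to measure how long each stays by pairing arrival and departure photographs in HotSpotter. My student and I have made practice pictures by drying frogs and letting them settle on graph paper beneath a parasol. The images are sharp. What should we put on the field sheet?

Make the central instruction "Photograph underwater, held by the ankles." Drying and shading leave shadows from muscles and skin bumps, which become false matching features. Water suppresses these along with gloss. Holding matters too, because settled frogs hide their leg bars and swimming frogs keep changing position.

1. Replace the graph paper, which can itself attract matches, with an unpatterned basin of clean, amphibian-safe water deep enough to cover a frog.
2. Wash each animal in another bath first, and renew the basin whenever bubbles or dirt appear.
3. Have your student immerse it briefly, back upwards, easing the ankles backwards. The legs should remain untwisted and slightly flexed, with their bars uncovered.
4. Keep the parasol, disable the flash, and photograph the entire frog square on through calm water.
5. Select the body and legs in HotSpotter, always in the same orientation.

Support for this comes from indoor photography of a single population. At your fence, check where verified recaptures rank in the full catalogue before relying on the first suggestion.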